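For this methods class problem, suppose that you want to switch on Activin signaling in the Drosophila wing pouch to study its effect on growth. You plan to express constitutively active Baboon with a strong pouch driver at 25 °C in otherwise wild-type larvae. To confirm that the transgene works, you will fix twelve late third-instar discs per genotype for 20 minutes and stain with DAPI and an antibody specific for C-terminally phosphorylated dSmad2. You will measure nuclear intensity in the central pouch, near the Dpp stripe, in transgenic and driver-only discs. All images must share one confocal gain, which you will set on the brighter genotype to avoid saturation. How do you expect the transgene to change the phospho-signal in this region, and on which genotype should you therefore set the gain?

What should active Baboon do to this epitope? It is the type I Activin receptor and directly phosphorylates the dSmad2 C-terminus, which promotes nuclear accumulation. My starting expectation is therefore a brighter nuclear signal.

Could endogenous signaling already be at its ceiling? The disc does receive Activin ligands, so I expect some control signal. A ceiling would shrink the difference, though, and would not by itself make the control brighter.

Could the nearby Dpp stripe mislead me? Dpp signals through Mad, and active Baboon can phosphorylate Mad too, but my antibody is specific for phosphorylated dSmad2. Competition for the shared type II receptor Punt should matter little to a receptor whose activating mutation largely bypasses that step.

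Could I run short of substrate? These larvae are otherwise wild type, so dSmad2 is available. Sustained activation might promote its turnover or induce feedback, and I have not measured either. Yet a smaller, heavily phosphorylated pool can still outshine a larger, lightly phosphorylated one. A reversal would need severe depletion, which I consider unlikely but cannot exclude after days of strong expression.

Would extra growth distort the comparison? I am measuring intensity within DAPI-defined nuclei, so a larger pouch should not itself raise the reading.

Must I stake the images on my prediction? No, because both slides will be ready before I choose the gain, and looking takes minutes, whereas clipped pixels cannot be recovered.

I expect, with fairly high confidence in the direction and little in the magnitude, that the transgene will increase nuclear phospho-dSmad2. I will set the gain on the brightest transgenic discs with some headroom, previewing the driver-only discs before locking it in case they prove brighter.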